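A protein chemist would naturally assume that antibodies to a subunit also detect its precursor. Yet antibodies to HIV's gp41 can stain the free subunit and, for unknown reasons, miss the probable precursor, which is then misidentified. Recognising one form guarantees nothing about another.

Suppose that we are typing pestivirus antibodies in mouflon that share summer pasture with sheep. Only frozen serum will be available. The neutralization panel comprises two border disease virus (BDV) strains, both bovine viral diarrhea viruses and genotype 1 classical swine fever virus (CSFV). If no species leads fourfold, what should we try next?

An entire species is being judged through one variant, so a strong response to its relatives could stay hidden. The genotype 1 strain resembles the gp41 antibodies in that respect, and its low titer might wrongly steer us toward an unusual BDV. Domestic sheep infected with a CSFV-related ovine pestivirus can look indeterminate or BDV-like on such panels, yet neutralize genotype 2 CSFV strongly. Whether mouflon do so needs checking.

One strain cannot represent CSFV, and another from genotype 1 is unlikely to help. Rerun the panel to endpoint, adding the genotype 2 strains Diepholz and Catalonia01, and the ovine virus if obtainable. If genotype 2 consistently exceeds BDV and the bovine viruses at least fourfold, suspect a CSFV relative and have the veterinary authority exclude swine fever.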